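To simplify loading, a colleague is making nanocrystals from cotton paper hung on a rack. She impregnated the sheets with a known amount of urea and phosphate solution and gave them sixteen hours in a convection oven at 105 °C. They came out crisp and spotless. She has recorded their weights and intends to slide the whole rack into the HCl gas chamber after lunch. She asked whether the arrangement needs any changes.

Put the rack back in the ventilated oven until the sheets have nearly stopped losing weight, allowing two to three days in total. Crispness shows only that water has gone. Urea breaks down slowly at 105 °C, and unwashed paper with an unfinished cure can turn permanently black within moments of meeting HCl gas, even in an unheated chamber.

Add the dry paper mass to the dry reagents it absorbed, and call that total S. With U as the absorbed urea mass, plot sheet mass divided by S against time. Continue through the straight decline and the slower tail, during which labile decomposition products are lost. The curve should settle slightly above 1 − U/S. Hanging sheets may finish at a different time from a thick cake, so follow the weights. Remove them at the plateau, even if they are faintly tan.

Then let the paper regain about 6% moisture and gas one offcut. Nobody has established how much residue is tolerable, so this check matters. If the offcut blackens, the sheets need more oven time.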